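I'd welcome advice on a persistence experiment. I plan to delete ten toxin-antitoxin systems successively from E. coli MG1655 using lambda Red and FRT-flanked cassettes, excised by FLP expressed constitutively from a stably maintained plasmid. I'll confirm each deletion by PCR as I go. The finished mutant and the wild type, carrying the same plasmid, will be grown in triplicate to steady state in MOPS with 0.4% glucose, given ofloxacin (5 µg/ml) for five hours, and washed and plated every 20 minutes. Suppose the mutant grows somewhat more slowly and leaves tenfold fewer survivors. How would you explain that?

Each FLP excision leaves a functional FRT site in the chromosome, and FLP can recombine any two such sites, even far apart. Oppositely oriented sites invert the intervening DNA, while sites in the same orientation delete it. Your strain will accumulate ten, with FLP present throughout construction and the assay. Large deletions will usually kill the cell, whereas many inversions survive and can disturb replication, gene expression and growth. A PCR done when each deletion is made won't reveal later exchanges between scars. Constitutive FLP will also tend to remove incoming cassettes before you can select them.

I therefore wouldn't attribute the tenfold drop to the toxin-antitoxin systems yet. The mutant may well be rearranged, and may still be rearranging. The wild type doesn't control for this, because it has the plasmid but no chromosomal FRT sites. Ofloxacin survival depends on repairing DNA breaks, so chromosome damage could plausibly lower it. The slower growth fits that explanation too, since slow growth alone usually increases tolerance.

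Cure the plasmid, recheck all ten junctions, and sequence the genome, preferably with long reads. Better still, build independent mutants by a scarless method, or use transient FLP and verify the final chromosome structure. If sequence-verified strains still show a lower plateau in the killing curve, and restoring the systems reverses it, you can credit them with a role in persistence.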